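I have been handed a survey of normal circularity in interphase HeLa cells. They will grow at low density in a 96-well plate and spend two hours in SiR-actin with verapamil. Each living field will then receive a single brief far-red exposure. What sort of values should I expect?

Most people would worry about light damage, but one brief exposure leaves it no time to alter the outline. What does have time is the staining mixture, which acts on the cells' framework in every well. Preparing a living specimen can reset the quantity sought: urethane anaesthesia, for unknown reasons, slows the spontaneous rhythm of a degenerating mouse retina.

My mixture is the anaesthetic here. Its particular effect is blebbing, which lengthens the perimeter, so I expect circularity below the true value, although I cannot say how far.

HeLa cells can bleb within an hour of receiving this combination. Dropping verapamil is no guarantee, since 100 nM SiR-actin can produce blebs and aggregates in six hours, probably by stabilising filaments. I will substitute weaker-binding SiR-XActin, at 0.5–1 µM for two hours, without verapamil, and image unwashed. Circularity in transmitted light should then match that in solvent-only wells.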